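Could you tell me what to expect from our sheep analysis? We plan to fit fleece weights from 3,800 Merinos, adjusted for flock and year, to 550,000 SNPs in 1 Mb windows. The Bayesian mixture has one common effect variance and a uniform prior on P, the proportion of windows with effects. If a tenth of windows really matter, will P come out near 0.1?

Flock differences are the usual worry, but you have adjusted for those. I would look instead at asking a model how much of itself it needs when predictors vastly outnumber observations. Groups of irrelevant predictors can then be retained, probably because each offers enough choices to fit some noise.

Your groups are windows of roughly 200 SNPs, so I suspect P will land far above 0.1, making fleece weight seem to depend on almost the whole genome. The evidence comes from simulated cattle, so check with traits of known P simulated on your sheep genotypes.

Estimate P on about 50,000 evenly spaced SNPs, keeping the windows and the common variance. Window-specific variances would just leave it near its starting value. Within included windows of m SNPs, give each SNP inclusion probability min(1, 10/m), and start chains at 0.04 and 0.4. If they agree well below one and your simulated values are recovered, fix P at the posterior mean for the run with all 550,000 SNPs.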